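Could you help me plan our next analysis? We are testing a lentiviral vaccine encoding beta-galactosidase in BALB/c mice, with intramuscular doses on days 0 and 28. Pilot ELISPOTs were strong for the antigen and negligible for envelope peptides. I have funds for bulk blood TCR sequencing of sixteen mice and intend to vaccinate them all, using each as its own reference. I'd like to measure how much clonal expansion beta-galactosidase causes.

Please give half of those mice empty vector instead. It can shrink diversity roughly as much as your vaccine despite a negligible envelope ELISPOT, which samples only a sliver of the possible responses to the preparation. Baselines alone would leave you crediting all of that to beta-galactosidase.

1. Match the preparations for manufacture and dose, and inject both intramuscularly on your schedule. Sequence everyone before and about twelve days after each dose.

2. Bring samples to equal depth and obtain D = exp(−Σ p ln p) from the clone frequencies. Your estimate of the antigen effect is the between-group difference in per-mouse log10(D_after/D_before). Groups this small could miss a modest effect.

3. Plan now to compare the repertoire fraction in clones over 1%, along with V and J usage. These may reveal the antigen when diversity doesn't, although the evidence is slim, so check consistency across your mice.

4. Confirm promising features by sequencing multimer-sorted cells.

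If funds stretch further, add buffer-only mice to show how much change comes from handling and time.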